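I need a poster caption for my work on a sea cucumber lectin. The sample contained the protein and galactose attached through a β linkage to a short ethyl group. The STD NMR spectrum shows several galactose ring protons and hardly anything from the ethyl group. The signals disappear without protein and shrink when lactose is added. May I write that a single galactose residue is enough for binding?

These signals arise when saturation passes from the protein to nearby protons of a bound ligand, which then returns to solution. In a longer glycan, a second sugar can make essential contacts yet give no resolved signal, so seeing only the terminal residue would not establish sufficiency. Your ethyl galactoside contains no second sugar, and its binding answers the question directly. Write the caption as planned, state the ligand concentration, and show (Ioff − Ion)/Ioff for the resolved peaks. Include the lactose competition as support for binding at a sugar site.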